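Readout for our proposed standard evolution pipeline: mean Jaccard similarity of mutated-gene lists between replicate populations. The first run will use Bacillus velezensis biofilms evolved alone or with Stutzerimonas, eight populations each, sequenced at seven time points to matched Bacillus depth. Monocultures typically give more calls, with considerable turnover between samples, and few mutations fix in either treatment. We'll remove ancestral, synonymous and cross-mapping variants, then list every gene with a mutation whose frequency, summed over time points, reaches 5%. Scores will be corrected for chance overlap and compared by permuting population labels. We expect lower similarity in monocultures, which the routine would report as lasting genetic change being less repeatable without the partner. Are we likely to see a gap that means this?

Your filters deal with ancestral and cross-mapping variants, and matched Bacillus depth removes the obvious difference in detection power. The next issue is what gets a gene onto a list. A summed frequency of 5% can come from one appearance at 5%, or three at 2%, followed by disappearance. That gene then counts as much as one carrying a fixed mutation. With considerable turnover and few fixations, many entries will probably be transient, especially in monocultures.

Suppose every population in both treatments has lasting changes in the same five genes. If each coculture also has five private transient genes, Jaccard similarity is 5/15, or 0.33. If each monoculture has twenty, it is 5/45, or 0.11. You get a threefold gap although lasting change is equally repeatable.

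Would the chance correction rescue this? Two random lists of 25 genes drawn from about 4,000 share only about 0.16 genes, so the correction is tiny and the inflated denominator remains. Permuting labels would not help either, because the lists really do differ between treatments. It could simply make the misleading gap significant. Transients recurring in the same genes could narrow or reverse the gap, but the score still would not isolate lasting change.

So you may well see lower similarity in monocultures, but it would not establish what the routine reports. Before making this the standard, replace the summed threshold with a persistence rule fixed in advance, such as the same mutation reaching at least 5% in each of the last two samples, provided your depth supports that frequency. Run your corrected comparison on those lists and report their sizes alongside it, since nearly empty lists would leave the question unresolved. A gap that survives would support lower repeatability of persistent change without the partner.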